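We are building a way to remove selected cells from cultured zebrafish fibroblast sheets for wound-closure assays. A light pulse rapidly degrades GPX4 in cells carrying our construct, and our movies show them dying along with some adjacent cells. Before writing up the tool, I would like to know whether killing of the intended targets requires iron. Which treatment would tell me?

Keep 100 µM 2,2′-bipyridyl on the cultures from before the pulse onward, alongside vehicle and unlit toxicity controls. Identify your targets beforehand and count their deaths separately. Their rescue supports an iron requirement.

Permeability is what matters here. Bipyridyl gets inside readily, whereas the standard chelator, deferoxamine, enters so poorly that it may protect only adjacent cells, even with hours of preloading. Your targets would then look iron independent.

Support for this is limited and varies between laboratories, so compare both chelators in your fish cells.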